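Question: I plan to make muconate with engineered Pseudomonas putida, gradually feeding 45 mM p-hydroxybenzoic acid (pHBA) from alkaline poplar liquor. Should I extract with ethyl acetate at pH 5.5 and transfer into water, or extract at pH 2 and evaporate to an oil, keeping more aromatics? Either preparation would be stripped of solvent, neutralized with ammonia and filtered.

Best answer: Residual ethyl acetate needn't decide this, since you remove it either way. Consider instead what else you will be neutralizing. The less selective an extraction is, the more base goes to unwanted acids, and the more cations accompany each mole of food.

The pH 2 oil can require about four ammonium ions per pHBA, probably for that reason, which would give you 180 mM. In Novosphingobium aromaticivorans, inhibition by concentrated oil outweighs its extra aromatics. I suspect that you would lose product too, but P. putida has its own limit, which you should measure using pure pHBA and graded ammonium salt.

Take the first route. Extract twice with equal volumes at pH 5.5, verify recovery, and wash the pHBA back into plain water, using about twenty 200 mL portions per 1.6 L of solvent. Top up the solvent to keep at least 500 mL. After concentrating and neutralizing, look for roughly one ammonium per pHBA, and repurify or dilute if you find much more.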